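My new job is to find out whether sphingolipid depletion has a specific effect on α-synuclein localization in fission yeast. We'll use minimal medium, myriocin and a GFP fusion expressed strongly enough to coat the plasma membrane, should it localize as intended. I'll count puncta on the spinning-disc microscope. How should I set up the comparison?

I'd be filling a cellular site with foreign material. If my control leaves it vacant, effects that any occupant would produce will look unique to mine. Calcium can fool people this way: it seems to switch on a transporter in artificial vesicles, yet magnesium works too, probably because either stabilizes the membrane.

Against soluble GFP, then, I could mistake a general failure to handle membrane cargo for α-synuclein aggregation. I need my own magnesium.

In budding yeast, sphingolipid disruption makes harmless membrane-anchored GFP punctate and sometimes toxic, leaving soluble GFP alone. For fission yeast that's only a suspicion, so I'll test GFP ending in the last nine residues of budding yeast Ras2. After confirming that both proteins reach the plasma membrane in similar amounts, I'll treat them together and count only puncta in excess of anchored GFP's as possibly specific.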